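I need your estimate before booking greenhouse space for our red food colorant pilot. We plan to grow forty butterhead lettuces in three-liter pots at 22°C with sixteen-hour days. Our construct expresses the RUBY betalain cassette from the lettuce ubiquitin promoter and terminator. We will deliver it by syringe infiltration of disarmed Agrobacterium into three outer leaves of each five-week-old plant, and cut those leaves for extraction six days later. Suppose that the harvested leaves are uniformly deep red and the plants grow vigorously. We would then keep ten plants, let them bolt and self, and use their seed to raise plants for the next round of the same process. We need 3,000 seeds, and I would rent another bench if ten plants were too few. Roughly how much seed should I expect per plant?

My starting point is that lettuce selfs readily, and a healthy plant carries hundreds of flower heads with roughly ten to twenty seeds each. For a potted butterhead, I would cautiously assume 150 productive heads with ten good seeds apiece, giving 150 × 10 = 1,500 seeds.

Could the pigment lower that? RUBY diverts tyrosine, and heavy production throughout a plant might burden flowers or seeds even when the leaves look vigorous. A ubiquitin promoter could be active there. But this construct is infiltrated into three outer leaves, which are removed six days later. Nothing described lets it spread systemically, and the flowering stem develops from the untreated shoot tip. I therefore expect ordinary, nontransgenic seed. The offspring will need infiltrating again, which fits your plan to repeat the same process.

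What about losing those leaves? A vigorous five-week-old plant has many weeks to replace them before flowering, so I doubt the cost will be noticeable.

That leaves growing conditions. Sixteen-hour days favor bolting, 22°C is below the heat that spoils seed set, and no pollinators are needed. Three-liter pots restrict plant size, and butterheads can be modest seed producers, but I have allowed for that in my low starting figures.

How wrong could I afford to be? You need 3,000 ÷ 10 = 300 seeds per plant. My estimate gives 10 × 1,500 = 15,000 in total, and even five plants yielding half as much would give 5 × 750 = 3,750.

I would plan on roughly 1,500 seeds per plant. That figure could be off two- or threefold, but I am very confident that ten plants will cover your needs, so I would not rent another bench.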